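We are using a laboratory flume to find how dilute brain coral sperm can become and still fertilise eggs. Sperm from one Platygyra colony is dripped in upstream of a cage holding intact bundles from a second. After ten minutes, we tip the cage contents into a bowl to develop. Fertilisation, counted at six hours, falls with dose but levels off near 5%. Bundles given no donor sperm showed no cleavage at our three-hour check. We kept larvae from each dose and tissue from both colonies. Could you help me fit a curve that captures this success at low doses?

Establish who sired the low-dose larvae before fitting anything. Intact bundles bring their own sperm into the bowl, so the entire plateau could be selfing. Your blank does not rule this out, especially as it was read three hours before the treatments and selfing can start late.

1. Genotype both adults and larvae from every dose at several hundred filtered SNPs. Test both colonies as fathers, allowing for genotyping error.

2. Count larvae with donor-specific alleles as outcrossed. Selfed larvae have only the egg parent's alleles and about half its heterozygous loci, while clones retain nearly all.

3. At each dose, multiply total fertilisation by the outcrossed fraction, and fit your curve to those values. Where none of n larvae is outcrossed, use roughly 3/n as that fraction's 95% upper limit, for this pair only.

4. Repeat with more egg parents, scoring treatments, bundle-only controls and washed, sperm-free eggs at three and six hours. The delay rests on little evidence and may differ among colonies.

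Until then, treat the plateau as the most that donor sperm could have achieved.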